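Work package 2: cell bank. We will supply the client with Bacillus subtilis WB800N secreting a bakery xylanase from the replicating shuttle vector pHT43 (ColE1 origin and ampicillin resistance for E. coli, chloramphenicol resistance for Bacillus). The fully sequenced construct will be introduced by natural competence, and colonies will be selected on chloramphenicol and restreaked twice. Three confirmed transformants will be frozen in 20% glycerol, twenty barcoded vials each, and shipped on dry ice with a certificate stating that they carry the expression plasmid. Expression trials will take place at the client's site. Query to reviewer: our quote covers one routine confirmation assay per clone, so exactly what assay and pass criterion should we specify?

We are certifying that a plasmid is present, and nobody will test expression before shipping, so our one assay has to support that claim alone. Sequencing establishes what went into the transformation, and two restreaks should remove mixed colonies and leftover input DNA. But natural competence takes DNA up as single strands, which must either rebuild a circle or recombine with the chromosome to persist.

That makes the host's history relevant. WB800N derives from chloramphenicol-resistant WB800, with a neomycin marker disrupting the chromosomal cat gene. If the remaining sequence is homologous to the cat on pHT43, incoming DNA could repair it, giving us stable resistant colonies with no plasmid. We don't know how often that would happen here, but restreaking would preserve those colonies, and both growth on chloramphenicol and a cat PCR would pass them. Ampicillin tells us nothing, since that marker is for E. coli.

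Colony PCR across a vector-insert junction would exclude simple marker repair. However, it would also pass an integrated construct, or one with a deletion elsewhere. Recovering plasmid and digesting it tests for the free molecule and its overall structure together. Yields from Bacillus will be modest, but lysozyme treatment and enough culture keep this routine. We would miss point mutations, though these are unlikely so soon after sequencing and fall outside what we are certifying.

Let's specify a diagnostic restriction digest of a lysozyme-assisted plasmid miniprep from each clone's banking culture, using enzymes that distinguish the construct from empty pHT43. A pass requires every predicted band, matching the sequenced construct digested alongside, with no unexplained bands. Resistant clones yielding no plasmid fail, because chromosomal marker repair is a risk, though unproven here. We can be confident that a pass supports the certificate.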